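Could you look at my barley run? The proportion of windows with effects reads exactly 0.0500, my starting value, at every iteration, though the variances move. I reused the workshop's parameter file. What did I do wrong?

Most likely the workshop file tells the program to hold that proportion fixed. A sampled proportion would change at nearly every iteration, even in a poorly mixing chain, and your moving variances show that the sampler is running.

Check these in order:

1. Estimation may be switched off. Look for an option named something like estimatePi and turn it on, adding it if absent. Some programs use the method name instead, such as BayesCPi versus BayesC, and window models may have separate window and SNP settings.
2. The option may be getting ignored. Compare the settings echoed in the log with your version's manual, since a misspelled or outdated keyword can leave the default in place.
3. You may be reading a column that repeats the input. Look for a separate file of posterior samples.

Test with 500 iterations, which is plenty to see the value move. Also confirm whether pi means the proportion with or without effects, and replace the workshop's variance priors and window size with values suited to barley's long linkage blocks.

For the full analysis, start chains at 0.01 and 0.2 and check that they agree. If your program cannot estimate the proportion, compare a few fixed values by cross-validation. Your existing run is still usable as a fixed 5% analysis, provided the other settings were sensible.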